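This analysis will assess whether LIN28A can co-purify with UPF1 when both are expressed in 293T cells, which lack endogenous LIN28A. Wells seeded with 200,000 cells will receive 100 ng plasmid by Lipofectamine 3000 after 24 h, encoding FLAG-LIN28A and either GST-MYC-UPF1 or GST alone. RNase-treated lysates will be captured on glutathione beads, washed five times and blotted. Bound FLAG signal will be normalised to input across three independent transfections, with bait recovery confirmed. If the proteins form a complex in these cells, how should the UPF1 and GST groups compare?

If the proteins form a complex, input-normalised FLAG-LIN28A should be clearly higher in the GST-MYC-UPF1 pull-downs than in the GST pull-downs in all three transfections. The GST lanes should show little or no FLAG signal. Only a small fraction of the input LIN28A need be recovered for the result to count as positive.

The difference is expected because the beads capture GST, so LIN28A is retained above background only when UPF1 carries it along. The GST group measures sticking to the tag and beads, and normalising to input accounts for differences in LIN28A expression. RNase treatment makes bridging by a shared transcript unlikely. Confirming bait recovery ensures that an empty control lane does not reflect failed GST capture. Free GST usually expresses better than a large fusion, which makes the comparison conservative.

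Tagged, overexpressed proteins might associate more readily than their native counterparts in stem cells. That would matter for a claim about stem cells, but the question here is whether these proteins can co-purify from 293T cells, and the design tests that directly. The absence of endogenous LIN28A also means that no untagged protein competes with the FLAG version.

Each transfection will be reported as a paired UPF1 and GST value. Consistent enrichment with UPF1 will be read as evidence that the two proteins can form an RNase-resistant complex in these cells, whether through direct contact or a shared protein partner.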